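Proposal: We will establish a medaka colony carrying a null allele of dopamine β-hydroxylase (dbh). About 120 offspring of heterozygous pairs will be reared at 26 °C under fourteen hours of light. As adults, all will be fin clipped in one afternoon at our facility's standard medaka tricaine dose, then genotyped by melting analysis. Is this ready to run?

Review: The whole cohort is committed at once to a dose chosen for fish without this mutation. Animals can look normal and still have a narrower margin of safety, and when they are a minority, their siblings' easy recoveries reassure the operator while the valuable ones are lost.

Up to about 30 of your medaka should be homozygous. If they are sensitive, you could lose much of that group in one afternoon and mistake the shortage for poor viability. There is a specific reason to suspect this: adult dbh null zebrafish often die after the routine 0.16 mg/ml of tricaine but survive 0.08 mg/ml. That comes from one laboratory, has no known mechanism, and establishes no dose for medaka.

Please agree on a small first batch with your veterinarian, treating each fish as a possible homozygote. Half your usual concentration is a reasonable starting point to test. Clip only fish that ignore a tail pinch, and let any that stay responsive recover unclipped. Record recovery times, recheck the next morning, and genotype the dead as well as the living. Proceed with the rest only once several confirmed homozygotes have been adequately anesthetized and have recovered.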